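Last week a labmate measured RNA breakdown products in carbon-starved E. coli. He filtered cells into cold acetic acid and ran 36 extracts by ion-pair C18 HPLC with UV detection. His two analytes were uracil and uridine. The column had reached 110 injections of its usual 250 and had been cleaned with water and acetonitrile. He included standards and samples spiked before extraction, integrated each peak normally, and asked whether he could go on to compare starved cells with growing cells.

His approach is appropriate, and he can proceed. Columns of this age can cause trouble when the target is ppGpp, whose peak may split after a few dozen injections, probably because its phosphate groups bind accumulated divalent metals. That work calls for regular EDTA washing and sometimes a separate anion-exchange separation. Uracil and uridine carry no phosphate groups, so that mechanism gives him no reason to add either procedure.

He should complete the ordinary analysis as follows.

1. Match each peak to its standard by retention time, and confirm that spiking enlarges the same peak. Both compounds elute early, so check that they are clear of the solvent front and each other.
2. Compare the standards across the batch, applying the laboratory's normal limits for area, retention and symmetry.
3. Fit peak area against concentration for each compound. Calculate extract concentration as (area − intercept) / slope, and dilute and reinject anything above the calibrated range.
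4. Find each compound's recovery by subtracting the unspiked area from the spiked area and dividing by the area of an equivalent amount of pure standard. Divide the measured concentration by that fraction.
5. Multiply by extract volume and any dilution factor, then divide by the OD600 units harvested to obtain an amount per unit of biomass.
6. Compare starved and growing cells using independent cultures as replicates, and report the difference with its confidence interval. Describe the values as cell-associated pools, since anything released into the medium passed through the filter.

Afterward, he can rinse out the buffer, clean with acetonitrile as before, and equilibrate with the ion-pair mobile phase ahead of the next batch. The column can stay in service for this assay as long as pressure, resolution and his own standards remain acceptable.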